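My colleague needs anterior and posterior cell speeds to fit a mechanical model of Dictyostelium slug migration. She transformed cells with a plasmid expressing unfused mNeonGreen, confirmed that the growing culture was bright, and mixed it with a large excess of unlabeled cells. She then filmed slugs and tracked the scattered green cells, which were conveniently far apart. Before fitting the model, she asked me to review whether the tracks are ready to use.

The fit should wait until she knows which cells she tracked. Unfused mNeonGreen has a free C-terminus, and in that form it can go dark in most cells by the slug stage. The few that remain visible look just like successful sparse labeling, yet their speeds may not represent the population.

Her first step is to develop the labeled line undiluted and inspect whole slugs. Experience varies between laboratories, so this check matters. Alongside it, she should run unfused Achilles with the same vector, promoter and imaging settings, using 488 nm excitation and a GFP filter. For each line, she should measure background-subtracted intensity in growing cells and at both ends of about ten slugs, then divide the slug median by the growing-cell median.

If mNeonGreen's ratio falls far below that of Achilles, she should collect new tracks with Achilles, diluting only after confirming labeling throughout the slug. Placing mNeonGreen ahead of a partner is an option for fusions, but a standalone tracer calls for Achilles.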